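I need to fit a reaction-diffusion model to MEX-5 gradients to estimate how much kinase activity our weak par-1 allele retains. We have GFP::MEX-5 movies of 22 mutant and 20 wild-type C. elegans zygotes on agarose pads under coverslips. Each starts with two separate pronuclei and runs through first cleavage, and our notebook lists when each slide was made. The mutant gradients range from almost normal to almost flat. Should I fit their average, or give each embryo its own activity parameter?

Movies like these come from embryos squeezed between pad and coverslip, often while they are still establishing polarity, because both pronuclei appear before that process is over. Wild type generally tolerates the pressure, but a weakly polarizing mutant can respond variably. Identical mounting therefore does not cancel the effect, and either fit could mistake it for altered kinase activity. First secure embryos that polarized in the uterus.

1. Review both genotypes in transmitted light only. Using your slide times, keep movies in which the maternal pronucleus was clearly migrating toward the paternal one, or the zygote was older, when the coverslip landed. Drop doubtful cases.
2. To replace the losses, ready the microscope and a 2% agarose pad, dissect adults in M9, and mount immediately. Record coverslip contact and the delay until staging.
3. Apply the same cutoff before viewing fluorescence, also excluding embryos past nuclear envelope breakdown. If all are too young, dissect again. Never let them age into eligibility on the slide.
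4. Image the midplane at nuclear envelope breakdown, and at pronuclear meeting when possible. Keep these datasets separate, since weak gradients can fade during mitosis.
5. Average intensity across a wide stripe along the long axis and scale position to embryo length. Compute (A − B)/(P − B), where A and P are means in fixed anterior and posterior windows and B is background from untagged embryos. PAR-1 depletion by RNAi should give about one.
6. Plot ratio against stage at mounting. If the youngest accepted mutants are shifted or more scattered, move the cutoff later for both genotypes and confirm with fresh embryos.

Then fit the accepted profiles individually and report the spread. This precaution rests on experience with one par-1 phosphorylation-site mutant, and the effect's size and direction are unknown, so you cannot simply add a correction term. To test your allele, compare the mean and spread of early-mounted and late-mounted embryos at the same landmark.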